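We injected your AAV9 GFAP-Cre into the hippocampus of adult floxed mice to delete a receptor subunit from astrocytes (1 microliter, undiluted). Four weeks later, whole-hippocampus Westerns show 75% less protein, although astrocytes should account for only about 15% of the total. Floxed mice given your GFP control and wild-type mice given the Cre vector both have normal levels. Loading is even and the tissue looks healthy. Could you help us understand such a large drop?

The likeliest explanation is that the vector also deleted your gene in neurons. GFAP promoters are not completely astrocyte-specific, especially at high AAV doses, and even trace Cre can cause permanent recombination. Your controls show that the loss needs both Cre and the floxed allele, but not which cells recombined.

To find out:

- Examine existing sections using a validated subunit antibody or an in situ probe against the floxed exon, alongside NeuN and SOX9. Negative Cre staining in neurons doesn't exclude leak.
- Inject a Cre reporter such as Ai14 at the same dose. Labeled pyramidal or granule cells would demonstrate leak, and deletion-specific PCR on sorted NeuN-positive nuclei from your floxed mice would confirm it at your gene.
- If the neuronal allele is intact, astrocytic deletion may be lowering neuronal expression indirectly, or the 15% estimate may be too low.

For the next cohort, test 1:10, 1:30 and 1:100 dilutions in reporter mice at the same volume, scoring astrocyte coverage and neuronal labeling at four weeks. If leak persists, use a GfaABC1D-Cre vector with neuron-detargeting microRNA sites, or Aldh1l1-CreERT2 mice if deletion beyond the hippocampus is acceptable.

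Please don't treat the current cohort as astrocyte-specific. Validate the next in sections or sorted astrocytes, because a 15% drop is difficult to resolve by Western.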